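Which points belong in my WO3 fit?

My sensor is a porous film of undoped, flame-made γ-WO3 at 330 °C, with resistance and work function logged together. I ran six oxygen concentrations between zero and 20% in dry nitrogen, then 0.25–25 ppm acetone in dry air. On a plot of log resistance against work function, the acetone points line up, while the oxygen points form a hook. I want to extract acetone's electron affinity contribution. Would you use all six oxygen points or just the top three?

Hooks can arise when something shifts work function without a corresponding resistance change. The probe senses surface dipoles as well as band bending, and on this form of WO3, oxygen may adsorb as molecules that alter those dipoles even in dry gas. That remains a hypothesis.

I would use neither fit, since your choice of points could set even the sign of the affinity change. Rule out the equipment with an SnO2 sample, then repeat the sweep both ways, plotting R and φ individually against oxygen. If the hook persists, publish it without a regression.

Your straight acetone series is the more informative result. Obtain m from ln(R/R_air) = Δφ/(mkT). Roughly 120 meV per resistance decade means m is near one, as expected for depletion-controlled transport. Far less suggests something beyond band bending, once noise is excluded.

Straightness does not establish constant affinity, because a proportional dipole shift merely tilts the line. With no validated reference, give Δχ = Δφ − m_ref·kT·ln(R/R_air) as an interval over reasonable m_ref values, stating that you assume an unchanged bulk.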